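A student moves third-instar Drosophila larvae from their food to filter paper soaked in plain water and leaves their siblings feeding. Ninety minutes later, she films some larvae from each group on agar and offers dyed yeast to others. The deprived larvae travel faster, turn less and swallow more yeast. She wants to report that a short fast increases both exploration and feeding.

**1. What would a hasty verdict get wrong?**

It might dismiss her result as thirst by confusing her treatment with deprivation on concentrated sugar. Ninety minutes on 20% sucrose draws water from larvae and roughly doubles their drinking. Fifteen minutes on water then normalizes their crawling without supplying protein. In that situation, eating more yeast does not show that protein hunger causes the speed, and each behavior needs its own rescue test.

**2. Does that concern apply to her larvae?**

No. They spent the whole fast on water-soaked paper, with no concentrated solute to dehydrate them. Thirst does not explain their faster crawling, and a water rescue would merely prolong the treatment they have already had.

**3. How should she analyze and report the result?**

She should compare speed, turning and yeast intake between fasted and fed groups as usual, treating independent dishes as replicates. She can attribute the changes to food deprivation, although she cannot single out protein because she removed every nutrient. If she wants to show reversibility, 15 minutes of refeeding should restore normal crawling.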